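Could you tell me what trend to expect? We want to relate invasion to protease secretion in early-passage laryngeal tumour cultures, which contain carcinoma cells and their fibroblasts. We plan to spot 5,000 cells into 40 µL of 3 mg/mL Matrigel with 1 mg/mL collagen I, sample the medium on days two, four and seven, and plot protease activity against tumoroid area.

Your horizontal axis assumes that the material around the cells keeps its dimensions. When crowded, force-generating cells sit in a small, soft network, they can draw it inward, and their outline then reflects compaction as well as outward travel.

Here the force probably comes from fibroblasts, stimulated by the collagen and tugging on its fibres. I would expect some early spreading, then contraction and loss of the gel at around five days. Your final areas could fall even while the cells stay healthy and keep secreting. The plot might then suggest that more protease accompanies less invasion, or hide a real association altogether.

Collagen I is the ingredient to drop, and no lower concentration is established as safe for these dense mixed spots. Use Matrigel alone at 4 mg/mL. To make the cells invade it, feed them equal volumes of complete Endothelial Cell Growth Medium 2 and medium conditioned by cancer-associated fibroblasts. Freeze one pooled batch of the conditioned medium at −80°C, include the mixture in your protease blanks, and check that the gels are still intact at the last sampling.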